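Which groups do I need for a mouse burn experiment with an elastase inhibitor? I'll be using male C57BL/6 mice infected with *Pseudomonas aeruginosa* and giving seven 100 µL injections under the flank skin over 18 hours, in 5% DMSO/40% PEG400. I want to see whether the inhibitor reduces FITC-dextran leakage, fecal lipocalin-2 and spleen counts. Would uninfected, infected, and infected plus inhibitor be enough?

Include infected mice given vehicle alone, 100 µL in the flank at all seven times, and test your inhibitor against those. On a schedule like yours, the vehicle itself reduces gut inflammation and spleen counts, and you should expect about half as much leakage. Your three groups would count all of that as inhibitor activity. Leakage stays well above uninfected levels, so there is room to see a drug effect, though you may need more mice.

Don't swap solvents blindly. The benefit might be theirs, or it might be fluid resuscitation, which a replacement could provide as well. Run an adequately powered pilot in infected mice without inhibitor, comparing vehicle, identically dosed saline and no injections.

Stick with your recipe if the differences are clearly trivial or saline helps equally. If vehicle is better than saline by enough to matter, 10–20% w/v aqueous 2-hydroxypropyl-β-cyclodextrin is a reasonable first try, though it is unproven here. Adopt it only if it dissolves your inhibitor and passes the same pilot. If no substitute does, minimize the DMSO/PEG400 exposure, keep the matched control and power for a smaller effect.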